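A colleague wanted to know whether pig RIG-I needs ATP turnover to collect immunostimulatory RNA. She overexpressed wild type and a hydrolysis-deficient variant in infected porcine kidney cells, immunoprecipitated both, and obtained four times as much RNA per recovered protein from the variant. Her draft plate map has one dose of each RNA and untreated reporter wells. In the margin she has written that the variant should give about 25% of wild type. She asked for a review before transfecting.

Redesign the plate to interpret a variant signal that is indistinguishable from background. The 25% estimate assumes that the variant holds its usual viral RNA and carries host RNA in addition. However, hydrolysis is how RIG-I leaves host duplexes. A variant that cannot leave is likely to be occupied by abundant RNA, especially 28S rRNA, and to miss most viral ligands. Strong signaling by the variant would offer no reassurance, because it can respond to host RNA that ordinary reporter cells ignore.

I suggest the following revisions.

1. Define background with an irrelevant-protein pulldown and an RNA-binding mutant, both from infected cells. Untreated wells miss stimulatory RNA carried over on beads, which could account for the variant's entire signal.
2. Include the pig counterpart of the ATP-binding mutant K270I. Its RNA should be about as stimulatory as wild type's, separating the two kinds of ATP defect.
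3. Keep the yield records, and measure 28S:18S ratios in inputs and pulldowns. Selective 28S enrichment would suggest trapping on ribosomes.
4. Transfect equal masses, beginning near 250 ng per well in a 24-well plate, beside a wild-type dilution series. Use that curve to turn background-subtracted signals into relative activity per mass, A.
5. Multiply A by the yield ratio, here four. Dilution alone gives about one, while a much smaller product shows lost stimulatory RNA. For an undetectable response, report an upper bound.
6. Quantify viral RNA in inputs and pulldowns, since an active variant might induce interferon and suppress infection. Also mix the two RNA preparations to test for reporter inhibition.

Any follow-up with purified proteins should include ATP, because wild type also sticks to ribosomes without it.

The expectation comes from overexpressed human RIG-I, and competition is an inferred explanation. These controls will show whether it holds for pig, so she should promise no exact fold difference.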